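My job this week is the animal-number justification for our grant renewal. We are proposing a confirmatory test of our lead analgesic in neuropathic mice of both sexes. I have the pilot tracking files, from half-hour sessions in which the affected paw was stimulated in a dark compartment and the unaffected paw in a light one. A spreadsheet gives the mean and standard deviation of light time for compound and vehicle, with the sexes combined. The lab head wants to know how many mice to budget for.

Any sample size I calculate will inherit the flaws of the effect I feed into it. This spreadsheet assumes that untreated mice of both sexes learned to escape the stimulation. If only the males did, the combined effect would be about half the male effect, and I would request roughly four times the animals while still learning nothing about the compound in females. Similar totals would not rule this out.

So I will return to the tracks, compute light percentages for six consecutive five-minute windows, and draw each animal's trajectory by sex and treatment. My outcome will be the closing window minus the opening window. A repeated-measures mixed model of treatment, sex, window and their interactions may flag different learning, though a pilot is too small for its silence to mean much.

The budget really turns on the vehicle mice. For each sex, I need an overall dark preference with a progressive move toward light, judged from the mean change, its confidence interval and the share of individuals going up.

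Where that holds, I will estimate the compound-versus-vehicle difference in change, with its interval. For 80% power at a two-sided 5% level, mice per group is approximately 16 × (SD/D)², where SD is the standard deviation of the changes and D is the smallest difference worth detecting. I will use combined inputs only if both sexes pass and look alike.

Where it does not hold, the proposal will show the data and describe efficacy as inconclusive. Extra mice cannot supply missing avoidance. I will budget for a new pilot with sham and unstimulated groups, trying firmer or more frequent stimulation or prior confinement training in each compartment. Both sexes stay in the grant, as little is known about how often females fail or why.

Finally, I will include crossing counts and withdrawal thresholds, so that we can weigh sedation and sensory analgesia as explanations.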